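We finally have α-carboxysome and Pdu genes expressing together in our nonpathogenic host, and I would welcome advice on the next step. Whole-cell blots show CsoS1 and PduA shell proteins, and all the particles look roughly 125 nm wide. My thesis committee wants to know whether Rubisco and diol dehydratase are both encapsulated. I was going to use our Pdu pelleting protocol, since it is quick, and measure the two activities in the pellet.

Your pellet could lack Rubisco even if the cells package it perfectly well. Particles of matching width need not purify together, even when they share shell proteins. Plan the work this way.

1. Divide the harvest while the cells are still intact.
2. Take one portion through your Pdu protocol exactly as written, with B-PER II and lysozyme lysis, clarification and a 20,000 × g pellet.
3. Take the other through the standard carboxysome protocol, with sonication in CelLytic B-containing buffer, clarification, a 47,000 × g pellet and a 10–50% sucrose gradient.
4. Measure Rubisco and dehydratase in each product, giving four measurements. Probe each for CsoS1 and PduA, and inspect the particles by electron microscopy.
5. Trace any absent activity through the lysate and discarded fractions.

The two separate purifications matter most. Resist merging them, because the reason for their selectivity is unknown. If each yields only its own enzyme, that is consistent with both enzymes being encapsulated in largely separate particles. The evidence comes from a single host, so check yours by running single-operon strains through both protocols.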